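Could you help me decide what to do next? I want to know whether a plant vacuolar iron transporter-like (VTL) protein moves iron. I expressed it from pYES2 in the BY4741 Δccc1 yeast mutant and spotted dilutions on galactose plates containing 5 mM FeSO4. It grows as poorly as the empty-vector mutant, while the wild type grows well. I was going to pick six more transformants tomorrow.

Change the yeast background first. A VTL that restores growth in DY150, a W303 derivative, can show no rescue in BY4741, and six more transformants would all share that limitation.

Request DY150 Δccc1 and its parent. Repeat your plates with the mutant carrying your construct, empty vector or Arabidopsis VIT1, alongside the parent carrying empty vector. Look for improvement over the empty-vector mutant, even if it is partial.

Evidence for this strain effect is limited, so the repeat is your check. Until then, record your result as inconclusive.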